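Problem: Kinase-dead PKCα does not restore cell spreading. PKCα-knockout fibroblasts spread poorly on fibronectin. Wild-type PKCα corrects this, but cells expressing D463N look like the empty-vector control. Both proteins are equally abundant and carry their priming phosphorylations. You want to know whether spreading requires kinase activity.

One failed mutant cannot tell you, because a folded, primed kinase can lose non-catalytic functions too. D463N binds ATP over 1,000-fold more weakly than wild type and is regulated abnormally. Equally inactive D463H loses about 100-fold and mimics or exaggerates wild type.

Repeat with both mutants at matched levels, and titrate their ATP affinities. Rescue by either makes catalysis dispensable here, though D463H might bypass a normal requirement, so look for overshoot at endogenous expression. If both fail despite one being normally regulated, catalysis probably matters. Results vary between labs, so check regulation in your fibroblasts.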